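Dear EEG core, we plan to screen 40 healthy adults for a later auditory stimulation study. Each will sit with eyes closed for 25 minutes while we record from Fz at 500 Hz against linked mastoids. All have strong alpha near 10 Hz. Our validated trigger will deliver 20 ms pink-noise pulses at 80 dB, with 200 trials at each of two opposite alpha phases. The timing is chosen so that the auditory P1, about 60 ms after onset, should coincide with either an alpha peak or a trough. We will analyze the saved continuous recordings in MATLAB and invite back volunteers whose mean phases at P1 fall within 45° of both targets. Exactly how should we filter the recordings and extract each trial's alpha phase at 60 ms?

My first thought is a zero-phase 8 to 12 Hz filter followed by a Hilbert transform, read at 60 ms. Strong alpha should make phase well defined, 500 Hz sampling is ample, and keeping Fz against linked mastoids preserves the trigger's phase convention.

But what else is in the signal at that moment? An 80 dB pulse evokes P1, N1 and P2, which are prominent at Fz and contain alpha-band energy. A zero-phase filter mixes hundreds of milliseconds from either side into the estimate. Adding a similar evoked response to two opposite alpha phases could pull both toward one angle, so I might reject well-targeted volunteers simply for having large auditory responses. A validated trigger doesn't prevent that measurement error.

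Would a causal filter rescue it? It excludes later components but introduces delay and still admits the early response. Subtracting the average response across both conditions assumes that the response is independent of phase, which may be what the later study tests.

That leaves predicting from prestimulus data the phase alpha would have reached without the sound. The 60 ms gap is only 0.060 × 10 = 0.6 cycles, a reasonable forecast for strong alpha.

I would therefore cut each raw trial from −1,000 to −2 ms before any filtering, then detrend it. Fit an autoregressive model with arburg, starting at order 100, and extend the segment by prediction to +600 ms. Apply butter(2,[8 12]/250) with filtfilt to this extended segment, then take angle(hilbert(x)) at +60 ms, where 0° is a peak and 180° a trough. For each condition, calculate angle(mean(exp(1i*phase))) and apply your 45° criterion to the wrapped difference from target.

My one precaution is to replay the trigger on stretches well clear of the pulses and compare these forecasts with ordinary zero-phase estimates, since the trigger and forecast could share a bias. Your average spacing of 1,500 s / 400 = 3.75 s should leave room.

I expect most volunteers to pass, with moderate confidence, and I am much surer that this keeps each pulse's evoked response from deciding who returns.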